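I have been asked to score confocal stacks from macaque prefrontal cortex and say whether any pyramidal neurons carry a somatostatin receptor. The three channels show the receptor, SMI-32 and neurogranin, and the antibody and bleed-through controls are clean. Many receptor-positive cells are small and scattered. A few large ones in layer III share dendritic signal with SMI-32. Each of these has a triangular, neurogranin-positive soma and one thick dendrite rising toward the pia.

Can I trust so small a subset? I would worry if its identity rested on SMI-32 and size, because that antibody also stains some large multipolar neurons that are probably interneurons. Those can make a receptor look pyramidal when it is not. My large cells, however, contain neurogranin, an independent principal-cell marker, and their somata and apical dendrites agree with it. Their identity is settled by the images I already have. I will score the stacks as usual and report receptor labeling in a subset of layer III pyramidal neurons.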